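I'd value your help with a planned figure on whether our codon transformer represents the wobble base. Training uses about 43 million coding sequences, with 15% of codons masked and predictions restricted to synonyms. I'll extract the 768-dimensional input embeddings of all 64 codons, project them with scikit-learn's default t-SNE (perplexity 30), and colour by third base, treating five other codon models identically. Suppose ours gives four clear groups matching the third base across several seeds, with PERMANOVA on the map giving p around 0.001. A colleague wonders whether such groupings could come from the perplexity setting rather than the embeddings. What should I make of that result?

Perplexity can change the spacing and compactness of t-SNE clusters, and can even split up a continuous cloud. However, t-SNE never sees your third-base labels. For the setting alone to explain this, it would have to sort 64 codons into the correct four groups of 16 by accident, across several seeds. A perplexity of 30 is also broad for 64 points, which discourages spurious fragments. The PERMANOVA agrees that the match exceeds chance, although map distances don't measure its strength. Such structure makes sense too, since choosing among synonyms mostly means choosing the third base.

You can take the figure as good evidence that your input embeddings represent wobble-base identity.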